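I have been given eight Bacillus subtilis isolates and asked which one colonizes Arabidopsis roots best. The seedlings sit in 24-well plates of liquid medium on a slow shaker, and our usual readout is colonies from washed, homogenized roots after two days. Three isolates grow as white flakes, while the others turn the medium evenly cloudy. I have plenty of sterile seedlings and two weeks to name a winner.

Those flakes change my plan. Clumping isolates can build a biofilm thicker than the root, and washing can tear most of it away. If I washed until the flakes were gone, I could be discarding the best colonizer's population before counting it.

I'll give every root just two slow dips and photograph spares before and afterward. I also need to measure spread, so I'll colonize two sets of six seedlings per isolate for 48 hours. One set gets counted directly. Each remaining seedling goes into fresh medium as the only inoculum for a sterile neighbor. After 48 hours at 90 rpm, I'll dip and harvest that neighbor's root.

For both sets, I'll disperse the bacteria, check microscopically for clumps, plate, and rank mean log colony-forming units per millimeter. If the rankings conflict and my photographs show heavy shedding, I'll read direct counts as minimums and favor the better spreader.

This approach rests on one hydroponic Bacillus lineage, so my own photographs matter. Performance in soil will need a pot test.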